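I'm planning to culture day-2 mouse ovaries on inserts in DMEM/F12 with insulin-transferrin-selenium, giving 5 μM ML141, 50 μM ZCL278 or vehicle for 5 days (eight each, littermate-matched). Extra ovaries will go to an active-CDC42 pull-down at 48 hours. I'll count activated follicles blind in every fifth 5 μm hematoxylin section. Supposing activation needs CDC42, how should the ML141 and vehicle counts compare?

The ML141 ovaries should have fewer activated follicles than their vehicle-treated littermates, with more of their follicles remaining primordial and a broadly similar total.

At day 2 there are hardly any growing follicles, so most of those you count will have activated during culture. In vehicle, the first wave should proceed, giving enlarged oocytes surrounded by cuboidal granulosa cells. If that step needs CDC42, inhibiting it should hold some of them back. I'd expect a partial reduction, since 5 μM is unlikely to shut the protein off completely and some follicles may already be committed at dissection.

I do wonder whether five days of drug could simply kill oocytes, because that would also lower the count. But it would take either substantial general loss or selective death of growing follicles to mimic a clear block. Five micromolar is a modest concentration for ML141, within the range ordinarily used on living cells, and neonatal ovaries normally do well on inserts for this long. Any stress from the medium or solvent is shared by the controls. General toxicity on that scale would also be hard to miss in the sections you're already reading, where you'd see pyknotic nuclei, shrunken oocytes and a depleted cortex. Blocked activation leaves the cortex packed with small, healthy oocytes. So I see no reason for toxicity to change the prediction.

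The other parts of your design should point the same way. The 48-hour pull-down should show less GTP-bound CDC42 with ML141, and ZCL278, which is chemically distinct, should also lower the activated count, though not necessarily by the same amount. I can't put a reliable number on the drop, but eight littermate-matched ovaries per group, counted blind, should reveal a substantial one, with ML141 below vehicle.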